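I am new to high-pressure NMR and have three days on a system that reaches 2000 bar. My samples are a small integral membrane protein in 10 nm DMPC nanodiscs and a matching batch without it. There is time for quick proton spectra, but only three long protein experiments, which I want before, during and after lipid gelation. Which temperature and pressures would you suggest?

Try 31 °C, and expect the middle experiment to fall near 1000 bar. Empty discs should gel around 60 × (31 − 25) = 360 bar, but an embedded protein can add 600–650 bar, the equivalent of roughly ten degrees of extra warmth. Three pressures clustered around the empty-disc value could all sample fluid lipid.

This correction has a narrow basis and may not transfer to your protein, so spend the first day measuring it. Step both samples upward by 100 bar, equilibrate for 15 minutes, and record the acyl-chain proton signal. Look for an S-shaped fall. Go cooler if the signal never drops, or warmer if it begins weak. Check that slight warming moves the inflection upward and that discs of a low-melting unsaturated analog lack it.

Place your long experiments on the loaded curve's initial plateau, inflection and final plateau, watching for broadened or doubled methyl peaks. Describe the last condition as gelled outer lipid, since simulations suggest that the two innermost shells stay largely disordered.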